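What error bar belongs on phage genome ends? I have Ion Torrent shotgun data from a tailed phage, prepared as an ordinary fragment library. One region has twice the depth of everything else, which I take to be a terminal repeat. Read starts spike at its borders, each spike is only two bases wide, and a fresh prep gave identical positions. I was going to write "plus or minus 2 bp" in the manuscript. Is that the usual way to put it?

**Best answer:** Leave that error bar out. Narrow, repeatable spikes tell you that your fragments end consistently, which they can do some distance inside the real terminus. If the library lacks the outermost DNA, the depth change moves along with the spike, so their agreement is no independent check. Ion Torrent fragment libraries can miss an end by around 75 bp this way, even when they get the opposite end right.

To get defensible coordinates, start by confirming that reads span the two ends of your contig, as expected for a collapsed repeat. Then slide along it, calculating the mean depth of the 100 bp ahead divided by that of the 100 bp behind. You want a local high above 1.8 and then a low below 1/1.8, with one window at each exceeding 1.8 times the genome average. Tally read edges per position and keep the biggest spike near each boundary.

Now do the part that settles it, which is run-off Sanger sequencing of both ends. Put a primer within the repeat, 150–250 bp from each spike and pointing outward. Use DNA straight from virions as template, and inspect the trace well past the expected stop. Each primer binds both repeat copies, so the signal drops by about half when one template ends. The polymerase adds an untemplated A there, and the preceding base is your terminus. Work out the repeat length again from those two bases.

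If you cannot do that, write: "Both termini are approximate, and either may lie roughly 75 bp further out. The repeat length is a likely minimum." A close relative with verified ends may also reveal a shortfall.

The evidence for this offset is narrow, involves Ion Xpress preparations and does not explain the cause. Your error could be zero or larger than 75 bp, so only move a coordinate when a trace supports it.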